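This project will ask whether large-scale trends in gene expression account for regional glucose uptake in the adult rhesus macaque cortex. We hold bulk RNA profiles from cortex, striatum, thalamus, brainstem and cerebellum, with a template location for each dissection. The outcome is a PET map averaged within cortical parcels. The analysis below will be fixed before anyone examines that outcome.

All dissected structures will enter the fit, because cortex alone offers weak expression contrasts for locating brain-wide axes. After correcting animal effects jointly across structures, we will fit partial least squares of expression against standardized (|x|, y, z), selecting the component count by cross-validation.

Restriction to cortex will occur only when scores are projected onto the surface. Uptake will then be regressed on all parcel-averaged scores together.

Support for this choice is limited to one human atlas, so we will also fit cortex alone and bootstrap the difference in R².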